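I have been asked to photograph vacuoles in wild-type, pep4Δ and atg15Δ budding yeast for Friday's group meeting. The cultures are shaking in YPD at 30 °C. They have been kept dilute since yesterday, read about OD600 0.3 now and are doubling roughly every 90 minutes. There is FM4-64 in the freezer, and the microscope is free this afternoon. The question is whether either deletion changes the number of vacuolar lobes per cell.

My first decision is how long to let the dye travel. It becomes an issue in early stationary phase, when wild type needs around 3 hours and these two mutants often still have dye at the surface and in puncta after that. With cultures of that age, I would work out a chase for each strain.

These cells, though, are at OD600 0.3 and doubling every 90 minutes. They are in log phase, so that slowdown does not apply, and the genotypes alone give me no reason to wait for hours. I will use the ordinary 30-minute chase for all three.

1. I will warm some YPD to 30 °C and set up the microscope before touching the cultures.
2. I will gently pellet 1 mL of each culture, starting the strains about 15 minutes apart so that none has to queue for imaging.
3. I will resuspend the cells in YPD containing 2 µM FM4-64 and incubate them for 5 minutes at 30 °C, shielded from light.
4. I will wash twice with warm YPD to remove free dye.
5. I will resuspend in YPD and shake for 30 minutes at 30 °C.
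6. I will rinse the cells into synthetic glucose medium to reduce background fluorescence, then mount them live.
7. I will collect red z-stacks and transmitted light images with identical settings across strains, making the routine check that the rims surround visible vacuoles.
8. I will hide the strain names, count lobes per cell through each stack and plot the distributions.

I will repeat this with independent cultures before Friday. If a mutant consistently has more lobes, I will report that as a difference in vacuole morphology during exponential growth.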